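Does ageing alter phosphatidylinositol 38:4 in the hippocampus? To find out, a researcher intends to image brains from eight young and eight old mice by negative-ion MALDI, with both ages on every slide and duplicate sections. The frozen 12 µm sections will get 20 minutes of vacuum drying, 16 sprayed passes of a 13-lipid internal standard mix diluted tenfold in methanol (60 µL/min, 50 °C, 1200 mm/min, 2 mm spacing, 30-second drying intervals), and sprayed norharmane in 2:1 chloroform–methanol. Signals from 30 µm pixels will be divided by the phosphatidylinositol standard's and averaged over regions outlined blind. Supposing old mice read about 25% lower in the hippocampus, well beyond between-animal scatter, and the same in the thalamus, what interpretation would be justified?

Following the lipid from the section onwards, I expect little loss during brief vacuum drying, since phosphatidylinositol is involatile. Its first real chance to move comes with the methanol. The settings deliver about 25 nL per square millimetre per pass, warmed and with time to dry between passes. That could blur fine detail, but nothing is rinsed away. To lower a hippocampal average by a quarter, lipid would have to travel hundreds of micrometres, preferentially in old brains, which is unlikely.

Next, the lipid must enter the matrix and ionise. The added standards may suppress it somewhat, but both ages receive the same dose on the same slide. Suppression by the tissue should affect the phosphatidylinositol standard similarly and largely divide out.

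What the standard cannot fully track is extraction, because it lands on top while the native lipid starts inside membranes. Old tissue would have to release about a quarter less to explain the result. With thin sections, repeated chloroform–methanol wetting and the same anatomical region being compared, I doubt that. Taking the thalamus as unchanged between ages, it also argues against a general preparation effect.

I would conclude that PI 38:4 is about 25% lower per unit area in the old hippocampus, with no detected change in the thalamus. That supports a regional, age-associated decrease in this sum composition, although it does not establish the individual acyl chains or distinguish altered metabolism from altered cell composition.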